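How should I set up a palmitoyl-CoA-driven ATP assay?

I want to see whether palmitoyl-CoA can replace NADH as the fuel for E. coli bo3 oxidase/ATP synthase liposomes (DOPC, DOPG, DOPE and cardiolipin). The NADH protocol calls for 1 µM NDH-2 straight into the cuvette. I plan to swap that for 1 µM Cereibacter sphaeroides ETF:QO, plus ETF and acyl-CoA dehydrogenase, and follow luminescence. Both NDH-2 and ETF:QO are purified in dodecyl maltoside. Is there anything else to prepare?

Put ETF:QO in with the oxidase and synthase during reconstitution, before you take the detergent out. That means making a fresh batch.

Sharing a detergent with NDH-2 doesn't make it interchangeable. Dropped into the cuvette, ETF:QO moves electrons, but you get no ATP from acyl-CoA. Once you reach around 0.5 µM, you also cut ATP output from NADH. Proton leakage and inhibition by detergent carryover are both possible explanations, and this recipe works regardless:

1. Make 60:20:10:10 (by weight) DOPC/DOPG/DOPE/cardiolipin liposomes containing 15 nmol ubiquinone-10 per mg lipid.
2. Chill 400 µL, at 10 mg/mL, on ice for 10 minutes with 0.5% sodium cholate.
3. Mix in ATP synthase (207 µg) first, bo3 oxidase (35 µg) second and ETF:QO (119 µg) third.
4. Adjust to 500 µL and wait 15 minutes at 4 °C.
5. Run a cold desalting column, pellet cold (100,000 × g, one hour) and resuspend in 200 µL.

Your yield could be just a hundredth or so of theoretical, so read the luminescence against an uncoupled control containing 100 µg/mL gramicidin A.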